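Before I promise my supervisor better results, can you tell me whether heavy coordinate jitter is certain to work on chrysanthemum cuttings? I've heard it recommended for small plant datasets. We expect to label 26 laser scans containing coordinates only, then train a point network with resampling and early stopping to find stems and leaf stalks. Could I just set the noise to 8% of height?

No, it isn't certain, so don't fix it at 8% in advance. For PointNet++ trained on a few young tomatoes with rich colour data and normals, jitter of 4-11% of height beats no augmentation by about 0.15 in stem and stalk F1, while light jitter achieves almost nothing. Your cuttings fall outside those conditions. The benefit may depend on the network turning to features such as colour, which your scans lack. Or it may be ordinary regularisation, some of which your pipeline already provides.

It still deserves a short comparison, and ugly training clouds are no reason to exclude it. Centre each cutting and scale it to unit height. With resampling and early stopping left on, add independent Gaussian noise to the training coordinates at σ = 0, 0.01 and 0.08, using several seeds each. Expect little difference between the first two.

If 0.08 improves validation stem F1 by more than the variation among seeds, tune around it and confirm on reserved cuttings. Failing that, test 0.02-0.04, and stay with light jitter unless one of those wins.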